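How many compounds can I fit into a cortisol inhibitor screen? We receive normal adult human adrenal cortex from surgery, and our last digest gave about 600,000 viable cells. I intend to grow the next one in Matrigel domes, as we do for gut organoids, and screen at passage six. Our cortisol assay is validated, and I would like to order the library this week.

Your cells are adult adrenocortical cells, which divide little and form organoids by gathering together. A gel probably hinders this, and in domes they tend to grow adherently, with most lost at passaging. Seed about 30,000 per well in low-adhesion 24-well plates, in growth medium without matrix. Screen by passage three, because expansion then falls markedly. At each passage, divide cells recovered by cells seeded, and multiply your starting count by those ratios to size the library. The evidence comes from one laboratory, so measure your own yield before ordering.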